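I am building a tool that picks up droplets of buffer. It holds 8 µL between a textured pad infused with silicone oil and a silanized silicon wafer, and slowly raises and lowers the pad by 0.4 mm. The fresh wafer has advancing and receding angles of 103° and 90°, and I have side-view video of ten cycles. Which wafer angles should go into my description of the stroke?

Take them from the video. Oil can creep over the droplet to the wafer and, instead of lubricating it, collect in a ridge that pins the edge. The pad end then does nearly all the sliding, while the wafer end changes its angle. Allow for roughly twice the dry range, with no advancing or receding plateaus.

Plot angle and contact radius against gap for each end separately. Look for a nearly fixed wafer radius and a sloping angle loop. This behavior has been tested on few materials, so compare a sessile drop's angle range on your wafer before and after oil arrives.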